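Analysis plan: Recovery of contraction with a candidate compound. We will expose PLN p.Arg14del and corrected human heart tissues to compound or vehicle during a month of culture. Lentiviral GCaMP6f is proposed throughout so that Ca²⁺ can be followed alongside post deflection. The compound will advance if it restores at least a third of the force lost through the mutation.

Force in a GCaMP6f-expressing mutant tissue reflects both the disease and a partial rescue by the sensor. Universal transduction would therefore shrink the deficit against which recovery is judged and test the compound on top of another treatment.

Within each batch, both genotypes will receive compound or vehicle, with and without sensor, under matched recording conditions. Using untransduced mean forces, we will calculate recovery = (treated mutant − vehicle mutant) / (vehicle control − vehicle mutant). Ca²⁺ results will be reported as conditional on sensor expression. Advancement will require sensor-free recovery of at least one-third.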